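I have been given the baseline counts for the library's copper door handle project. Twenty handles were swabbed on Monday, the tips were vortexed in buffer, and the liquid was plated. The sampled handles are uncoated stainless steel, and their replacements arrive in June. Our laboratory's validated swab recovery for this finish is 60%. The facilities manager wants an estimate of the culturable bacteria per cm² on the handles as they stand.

The project's name makes me pause over that recovery figure. When bacteria have been sitting on copper, a contact plate can show 100–1,000 times as many as a swab, apparently because injured cells survive a gentle transfer to gel but not the trip through a swab and vortexer. In that case I would need both methods on both metals before correcting anything.

But Monday's samples came from stainless steel. These cells were not lying on copper, so that source of injury is absent. On steel the two methods come out close, and our 60% was validated on the very finish sampled. The ordinary correction applies, and I have no reason to order more sampling.

For each handle, I will divide the colony count by the fraction of liquid plated, then by 0.60, then by the area swabbed. I will give the manager the median and range, with any empty plates listed as below detection. The report will state the surface and the sampling method, and it can go out today.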